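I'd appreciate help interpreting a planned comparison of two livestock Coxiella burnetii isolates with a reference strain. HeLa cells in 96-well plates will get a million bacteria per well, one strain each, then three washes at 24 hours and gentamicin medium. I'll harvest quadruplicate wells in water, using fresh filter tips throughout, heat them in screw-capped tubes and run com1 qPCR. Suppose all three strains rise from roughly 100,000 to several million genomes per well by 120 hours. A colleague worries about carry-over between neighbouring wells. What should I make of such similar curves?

I'll start with how much carry-over it would take to make these curves converge. A strain that failed to grow would need to acquire millions of genomes, which means a large fraction of a neighbouring well. A stray microlitre from a roughly 100 microlitre harvest moves only about 1%. Transfer of live bacteria early on doesn't help much either, since a trace growing at its parent's rate remains a trace. With fresh filter tips and capped tubes, I could imagine a weakly positive blank, but not these curves.

Next I wonder whether heating in water suits this organism. That shortcut relies on cells breaking open easily, and Coxiella's small-cell form is tough, so DNA release could vary as the mix of forms changes. To explain the rise, though, recovery would have to improve by tens of times in all three strains. A modest shift in the fold increase is much more plausible. The target itself suits the comparison, because com1 is a conserved, single-copy gene, and a constant difference in recovery between strains cancels when each is compared with its own starting value.

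I would take the similarity as real. Both livestock isolates replicate in HeLa cells about as well as the reference, increasing by some tens of times, or roughly five to six net doublings, by 120 hours. Uninfected wells among the infected ones would document the carry-over level for your colleague. The conclusion concerns genome replication in this cell line and doesn't establish equal virulence in animals.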